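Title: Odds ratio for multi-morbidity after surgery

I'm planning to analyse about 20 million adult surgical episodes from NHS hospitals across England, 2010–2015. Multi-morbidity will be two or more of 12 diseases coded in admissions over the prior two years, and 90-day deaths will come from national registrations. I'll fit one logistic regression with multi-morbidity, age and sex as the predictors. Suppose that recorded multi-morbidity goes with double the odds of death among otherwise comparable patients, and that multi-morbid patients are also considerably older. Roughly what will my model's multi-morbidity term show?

You should expect an odds ratio of about 2, which is a coefficient of about 0.69. The greater age of multi-morbid patients would inflate a crude comparison, but your model adjusts for that, provided age is fitted with a reasonable curve.

Could pooling hospitals distort it? Patients at the same hospital share teams and practices, so their outcomes are somewhat correlated. That mainly makes ordinary standard errors too small, and with 20 million episodes even a severalfold increase would leave a narrow interval. To shift the estimate substantially, hospitals would have to differ greatly in both their share of multi-morbid patients and their underlying mortality, with the two closely aligned. General hospitals all treat plenty of patients of both kinds, so most of the information comes from contrasts that exist within hospitals, and differences between them are unlikely to move the result much.

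The straightforward expectation holds: your multi-morbidity term should show roughly double the odds of 90-day death, with a very tight confidence interval.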